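An air-quality analyst would naturally assume that a tiny pollution source can be ignored when dividing airborne carbon among sources. Yet dropping gas combustion can substantially raise the estimate for garbage burning while barely changing the fit, probably because the remaining sources must account for marker compounds abundant in gas emissions.

Similarly, a biologist dating an evolutionary tree may fix its root beforehand by a simple regression. If the root is misplaced, branch durations stretch or shrink around it until they conflict with their mutation counts. In both cases, an imposed choice distorts what remains adjustable.

**Exercise.**

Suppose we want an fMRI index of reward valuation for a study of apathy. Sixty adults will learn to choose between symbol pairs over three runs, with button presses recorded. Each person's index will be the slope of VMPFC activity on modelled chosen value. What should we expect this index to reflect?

**Solution.** The model silently fixes the effect of confidence at zero, like the missing gas source or the imposed root. Confidence rises with chosen value and is tracked by VMPFC, so expect the slope to absorb it. Low confidence sensitivity could then be reported as blunted valuation. A misrooted tree often fails its checks, but this fit may give no warning.

Collect a 50–100% confidence rating after each choice, before feedback. Z-score confidence and chosen value within participant and run, and let both modulate the cue in one general linear model, with orthogonalisation off. Compare the coefficients, and relate each to apathy.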